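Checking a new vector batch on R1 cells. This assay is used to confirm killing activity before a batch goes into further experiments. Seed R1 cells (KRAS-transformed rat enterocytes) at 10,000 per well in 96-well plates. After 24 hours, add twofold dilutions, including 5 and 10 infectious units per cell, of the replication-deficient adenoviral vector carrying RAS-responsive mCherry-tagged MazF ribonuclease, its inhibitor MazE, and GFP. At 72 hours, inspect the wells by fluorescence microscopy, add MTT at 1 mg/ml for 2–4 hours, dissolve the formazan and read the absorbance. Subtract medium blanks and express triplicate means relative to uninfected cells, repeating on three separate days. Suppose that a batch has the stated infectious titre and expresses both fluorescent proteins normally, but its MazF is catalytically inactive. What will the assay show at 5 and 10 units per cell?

The assay will show little or no killing at either dose. MTT values should be close to those of uninfected cells, at a rough estimate 85–100%, and the wells should contain a largely intact, attached cell layer with plenty of red and green fluorescence. The batch will fail the check for killing activity.

Killing by this vector depends on MazF cleaving cellular RNA. In KRAS-transformed cells, the RAS-responsive element drives enough MazF to overcome MazE, so protein synthesis shuts down and the cells die. A catalytically inactive MazF is still made and still carries its fluorescent tag, but it leaves the RNA intact. At 5 and 10 infectious units per cell, most cells should be transduced, and they will continue to grow and reduce MTT.

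Because the reference wells are uninfected, any toxicity from the adenovirus or mCherry would be counted as killing. To make an inactive batch pass, however, that toxicity would have to remove a large share of the signal within three days. The vector is replication-deficient, and R1 cells are not a complementing line, so it cannot amplify and lyse the culture. Toxicity from the incoming particles generally becomes important at much higher doses, roughly hundreds of infectious units per cell, and mCherry and GFP are usually well tolerated at these vector loads. Together they might slow growth slightly, perhaps more at 10 units than at 5, but this would not resemble the marked, dose-dependent loss caused by active MazF.

Normal fluorescence confirms delivery and expression only. When it is accompanied by near-control viability on all three days, record the batch as infectious but lacking killing activity, and withhold it from further experiments.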